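A blood sample with few cytokeratin-stained cells might seem to contain few tumour cells. Yet directly labelled antibodies miss most cells that express this marker weakly, many of which appear with brighter, two-step staining. Whenever a test is just strong enough for its best responders, differences of degree can masquerade as presence and absence.

**Exercise**

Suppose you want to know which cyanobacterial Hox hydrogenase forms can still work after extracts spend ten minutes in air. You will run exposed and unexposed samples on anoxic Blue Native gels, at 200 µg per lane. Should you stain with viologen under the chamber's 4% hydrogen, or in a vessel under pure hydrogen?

**Solution**

Forms that respond feebly after exposure resemble the dim cells, and dilute hydrogen resembles the weaker stain. You could declare a recoverable form destroyed. Here, however, the thing to increase is the substrate, which also helps reactivate oxidized enzyme.

Choose pure hydrogen. Chamber gas can hide a major complex even without air exposure, and a further band can vanish afterwards yet still stain under pure hydrogen with methyl viologen. Hydrogen shortage is the probable cause. Seal the gel with anoxic viologen solution, flush with 100% H2 at a safely vented station, and maintain that atmosphere until no more bands emerge. Include a deletion control. Use chamber gas only for a comparison matched in load, dye and time.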